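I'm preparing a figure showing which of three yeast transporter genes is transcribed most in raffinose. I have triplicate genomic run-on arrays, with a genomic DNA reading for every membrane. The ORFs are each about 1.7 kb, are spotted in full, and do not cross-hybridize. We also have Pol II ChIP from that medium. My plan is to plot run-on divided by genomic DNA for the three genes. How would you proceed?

Go ahead with that plot. Run-on comparisons need a ChIP-based correction when genes differ in length or probe design, because the signal falls too steeply with length and labeling favors 3′ ends. Your three ORFs are all about 1.7 kb with full-length probes, so any correction would multiply them by essentially the same factor.

Divide each spot by its own membrane's genomic DNA reading, normalize between replicates, and show the means with the individual points. Order the genes by those means, treating differences within replicate scatter as unresolved.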